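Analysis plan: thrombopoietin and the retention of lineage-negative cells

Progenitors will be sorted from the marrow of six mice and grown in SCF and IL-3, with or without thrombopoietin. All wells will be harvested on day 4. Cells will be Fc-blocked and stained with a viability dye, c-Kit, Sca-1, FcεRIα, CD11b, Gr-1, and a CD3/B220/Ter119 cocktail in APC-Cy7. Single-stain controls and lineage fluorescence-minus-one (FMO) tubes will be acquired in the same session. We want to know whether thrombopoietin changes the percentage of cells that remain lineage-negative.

Lineage boundaries will be set on the FMO tubes. That choice would be unsafe after two or more weeks in these cytokines, when mast cells accumulate and bind antibodies nonspecifically. An FMO cannot show binding by antibodies it omits, so such cultures need heparin and a boundary drawn on matched isotype controls. Our harvest is on day 4, before mast cells have developed, and the relevant background is autofluorescence and spillover, both of which an FMO captures.

The analysis will proceed as follows.

1. We will apply compensation and select live single cells.
2. For each condition, we will place each lineage boundary at the upper edge of the corresponding FMO distribution, using the same rule throughout.
3. We will transfer those boundaries unchanged to the fully stained samples.
4. We will calculate the lineage-negative percentage as 100 times the number of cells below all lineage boundaries, divided by the number of live single cells.
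5. We will compare treated and untreated wells within each mouse and report the mean paired difference with its 95% confidence interval.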